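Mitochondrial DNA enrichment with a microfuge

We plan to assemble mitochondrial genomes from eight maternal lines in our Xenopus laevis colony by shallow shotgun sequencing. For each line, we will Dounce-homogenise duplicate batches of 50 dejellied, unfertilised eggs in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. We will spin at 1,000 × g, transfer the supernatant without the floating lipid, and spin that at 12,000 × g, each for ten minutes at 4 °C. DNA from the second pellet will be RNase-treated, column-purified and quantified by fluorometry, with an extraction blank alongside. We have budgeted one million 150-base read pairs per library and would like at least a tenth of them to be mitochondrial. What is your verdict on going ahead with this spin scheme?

An unfertilised Xenopus egg has done most of the enrichment for you. It holds one maternal set of meiotic chromosomes, amounting to several picograms of nuclear DNA, alongside a stockpile of mitochondria containing a few nanograms. Mitochondrial DNA should therefore outweigh nuclear DNA by a factor of hundreds before you spin anything.

That removes the usual objection to a crude mitochondrial pellet. In liver or muscle, a little nuclear breakage can swamp the mitochondrial reads, but fifty eggs contain too little chromatin to do that, even if all of it reaches the second pellet. Adhering maternal cells could contribute, but it would take many thousands per batch just to equal the mitochondrial DNA. Ovulated eggs have left their follicles, and dejellying removes most surface material, including much of the bacterial load. Your blank covers contamination from reagents.

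Some mitochondria will go down with the yolk and pigment at 1,000 × g, and some will be lost with the lipid. That mainly costs yield. Fifty eggs should start with something on the order of a hundred nanograms, so even a modest recovery would support an ordinary low-input library, and fluorometry after RNase treatment will tell you what you have. A longer or harder first spin would sacrifice more mitochondria to remove nuclear DNA that is already negligible. Ten minutes at 12,000 × g should collect most of those remaining, so extending that step would mostly add other membranes.

The read budget is generous as well. A tenth of a million pairs gives 30 million bases, which is roughly 1,700-fold coverage of a genome of about 17.5 kilobases. Even one per cent would give about 170-fold, enough for a good consensus. Any difficulty with repeats in the control region would come from read and insert length, and a purer pellet would not resolve it.

I am confident that you will clear ten per cent, and I would expect mitochondrial reads to be the majority. Go ahead with the scheme as written.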